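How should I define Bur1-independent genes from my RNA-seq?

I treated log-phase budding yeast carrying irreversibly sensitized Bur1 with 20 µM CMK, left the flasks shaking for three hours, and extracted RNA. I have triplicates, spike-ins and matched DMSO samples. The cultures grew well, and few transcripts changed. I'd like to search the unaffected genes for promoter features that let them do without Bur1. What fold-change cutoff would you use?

Nearly unchanged profiles can arise when cells are inhibited briefly and then recover before harvest. After one CMK dose in liquid, Bur1 substrate phosphorylation falls within 15 minutes and starts coming back within roughly a cell cycle. By three hours, dependent genes may look unaffected, and no cutoff can separate them from independent ones.

First establish that the strain responds. Spot serial dilutions beside its parent on agar with 10 µM CMK or 0.1% DMSO, and allow two to three days at 30°C. Plates can sustain the growth block that flasks lose. Only the sensitized strain on CMK should struggle.

Then, most importantly, recollect RNA while the kinase is demonstrably inhibited. Blot Rpb1 linker phosphorylation at 0, 15, 30, 60 and 90 minutes after 20 µM CMK. Labs have seen mixed behavior, so let your own blot set the window. Around 15 minutes, nascent RNA is more informative because older transcripts linger. If you need three hours, try redosing every 20–30 minutes, treat the parent identically, and verify inhibition throughout. Build your promoter list from those samples.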